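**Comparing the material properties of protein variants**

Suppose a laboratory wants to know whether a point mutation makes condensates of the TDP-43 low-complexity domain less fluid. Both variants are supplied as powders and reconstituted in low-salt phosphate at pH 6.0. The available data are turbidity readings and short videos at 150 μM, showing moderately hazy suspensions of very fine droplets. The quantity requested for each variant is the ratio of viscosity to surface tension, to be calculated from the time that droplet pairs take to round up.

First find a concentration at which each variant actually fuses, searching well below 150 μM. Concentrated preparations of this adhesive domain can arrest as minute droplets before observation starts. Fitting such videos would yield an apparently enormous viscosity that reflects sample preparation and could conceal any effect of the mutation. Raising the concentration to obtain measurable droplets can deepen the arrest and even reduce turbidity, so modest haze is no proof of a nearby phase boundary.

Proceed separately for each variant.

1. Locate the lowest concentration that produces droplets and work upward by factors of two. In 10 mM phosphate at pH 6.0, roughly 40 μM is a sensible first guess for the wild type.
2. Correct all samples to one final pH, because carried-over acid varies with the quantity of solid.
3. At a common sample age, score droplet size and the fraction of collisions that end in coalescence. Let these determine the working range, since peak turbidity may lie outside it.
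4. Dilute arrested or unexpectedly clear samples with matching buffer and follow them for several minutes. Enlargement and increased haze point to excess protein.
5. Establish the thioflavin T lag phase and confine measurements to it. Use this and the dilution response before classifying anything as aggregated.
6. For each fusion event, fit the aspect ratio to A(t) = 1 + (A₀ − 1)exp(−t/τ), where A₀ is its initial value. Plot the relaxation time τ against droplet radius. The slope approximates viscosity divided by surface tension.

Compare the variants at a shared concentration if their working ranges overlap, and otherwise report the ranges alongside the slopes. Yeast RNA at 20 ng/μL may restore fusion, but it changes the material under study and must be added to both.

Concentration-dependent arrest is sparsely documented, and its mechanism remains uncertain. The range must therefore be established afresh for every construct, preparation, salt level and pH.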